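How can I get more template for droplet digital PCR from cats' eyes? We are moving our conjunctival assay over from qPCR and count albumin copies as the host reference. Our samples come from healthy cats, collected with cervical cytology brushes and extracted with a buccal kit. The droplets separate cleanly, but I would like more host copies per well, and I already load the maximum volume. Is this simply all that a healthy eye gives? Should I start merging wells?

Calling this the limit of a healthy eye would mistake your brush's recovery for the amount available. Digital PCR, like qPCR, only sees DNA that reaches the tube, so try a small flocked swab before merging wells. On healthy feline conjunctiva, expect around five times as much host DNA as a cervical brush provides.

Stiff bristles loosen cells, but the head also has to reach the mucosa, keep hold of those cells and give them up in the buffer. The swab probably fits and releases better, though the mechanism is unproven.

The evidence covers few products, so verify the gain. In uninfected cats with uninflamed eyes, randomly assign one eye to each device and extract identically. Take log2(swab copies/brush copies) for each cat, check normality and test the mean against zero with a t-test. Raising 2 to that mean gives your fold gain. A tenfold dilution should give a tenth of the concentration with either device.

Remember that albumin copies reflect cell yield. Diagnostic sensitivity needs its own comparison in infected cats.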